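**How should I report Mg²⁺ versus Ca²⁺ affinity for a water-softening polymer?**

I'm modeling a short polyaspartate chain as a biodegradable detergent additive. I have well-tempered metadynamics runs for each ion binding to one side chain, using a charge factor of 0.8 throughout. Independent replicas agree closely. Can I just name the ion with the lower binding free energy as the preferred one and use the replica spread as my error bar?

**Accepted answer**

You could end up declaring magnesium the winner, with a tight error bar, because your model underbinds calcium. Using 0.8 for both can tilt a single carboxylate toward Mg²⁺ by some 3 kJ/mol. Every replica shares that error, so their agreement cannot reveal it.

Give each ion its own factor. Build two neutral acetate boxes, with ion and acetate charges scaled by 0.80 in the magnesium box and 0.85 in the calcium box. Sample along the distance to the carboxyl carbon and the ion's hydration number. Turn the reweighted populations into standard binding free energies, including volume and activity corrections, and retune any factor that misses the measured acetate range. Vary your bound cutoff too, because 0.4 nm omits solvent-shared pairs that experiments may include.

Now redo the polymer, and publish its ion preference alongside acetate's. Only a clear excess belongs to the polymer.

Don't simply subtract 3 kJ/mol per side chain, because the bias may not add. Also, 0.85 has thin support, which is why you should test it yourself.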